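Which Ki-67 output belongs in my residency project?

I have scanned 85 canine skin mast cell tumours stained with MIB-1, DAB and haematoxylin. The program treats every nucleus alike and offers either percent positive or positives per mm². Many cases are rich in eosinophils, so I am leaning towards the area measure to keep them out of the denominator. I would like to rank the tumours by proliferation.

Granulocytes in these sections often pick up weak, nonspecific DAB even though they do not divide. They can therefore enter your numerator, where changing the denominator cannot remove them. Since most mast cell tumours cycle slowly, both outputs can push inflamed cases up your ranking.

Use the faintness of that staining to separate it out. Outline each tumour, omitting ulcers, adnexa, large vessels and lymphoid aggregates, and read DAB in the middle of each nucleus. With 0 as darkest on a 0–255 scale, start with strong below 70, moderate at 70–120 and weak at 120–170. Most importantly, move the strong boundary on your own eosinophil-rich slides until granulocytes miss it while clearly labelled mast cells qualify.

Rank by strong nuclei divided by tumour area in mm². Retain the other classes and percent positive, because you are sacrificing some paler proliferating cells. Mark scores as unreliable where inflammatory cells exceed 10% of tumour cell numbers. Strong staining probably favours tumour cells, though confirming that takes KIT and Ki-67 double labelling.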